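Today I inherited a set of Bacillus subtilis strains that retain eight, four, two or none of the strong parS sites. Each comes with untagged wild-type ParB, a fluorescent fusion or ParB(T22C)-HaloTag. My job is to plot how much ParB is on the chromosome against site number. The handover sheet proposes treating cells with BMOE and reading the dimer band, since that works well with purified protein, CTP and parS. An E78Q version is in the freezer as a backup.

Before booking the gel scanner, I should ask what that band represents. T22C cross-links when the N-terminal gate is closed. Loading requires closure, but much of the ParB in partition complexes apparently has an open gate, presumably because CTP hydrolysis outpaces closure. I should expect a signal near background even with all eight sites, and the intermediate strains would have no range to fall into.

The backup would give me a strong band, but E78Q closes largely without parS, so it would overstate loading. It also lowers occupancy at parS and broadens the enriched region. Neither allele gives the quantity I need, so I will measure association directly.

1. I will use the untagged, hydrolysis-proficient strains and anti-ParB serum, because tags can reduce enrichment.
2. I will grow independent cultures to the same density, fix with formaldehyde, shear the chromatin, reserve some input and immunoprecipitate the rest.
3. I will run qPCR at each parS position, its flanks and a distant locus. Recovery is immunoprecipitated DNA divided by input DNA, corrected for the fraction saved as input. The strain without strong sites sets my baseline.
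4. For the totals, I will do ChIP-seq, ideally with a spike-in. I will set windows from the observed profiles and sum the background-subtracted signal over every entire enriched region. A lower peak could simply mean wider spreading.
5. I will check the trend by imaging the fusion strains and dividing fluorescence in foci by total cellular fluorescence, after background correction.

My axis will read "relative occupancy". I have no calibration for intermediate site numbers, so I will not assume that four sites give half the signal of eight.

If gate conformation becomes a question later, I will cross-link the eight-site and zero-site strains first, with E279C as a chemistry control, and continue only if those extremes separate.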